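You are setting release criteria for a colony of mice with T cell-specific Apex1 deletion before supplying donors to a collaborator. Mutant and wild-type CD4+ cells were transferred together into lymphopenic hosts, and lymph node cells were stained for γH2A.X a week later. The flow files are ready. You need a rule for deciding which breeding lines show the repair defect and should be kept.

Expect wild-type cells to stain brighter than knockouts. Requiring increased γH2A.X would discard good lines. Healthy dividing T cells stain strongly through replication and repair signaling, whereas Apex1-deficient cells cut fewer abasic sites, cycle less and die more.

Divide knockout by wild-type intensity within each host, expecting a value below one. Keep lines with confirmed deletion, excess abasic sites by aldehyde-reactive probe in sorted, divided cells, and increased annexin V staining around day five. Findings differ between laboratories, so verify the direction with a known knockout before adopting this rule.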